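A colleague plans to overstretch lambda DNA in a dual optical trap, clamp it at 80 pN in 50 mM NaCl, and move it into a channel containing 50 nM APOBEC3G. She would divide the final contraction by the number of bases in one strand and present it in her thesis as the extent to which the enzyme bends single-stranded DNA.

This plan would overstate the single-strand contraction about tenfold. Overstretched lambda DNA still carries its complementary strand, and under these conditions most of the response to APOBEC3G requires that strand. Averaging more tethers will not help.

She should add one preparation step: hold the DNA at 50 pN and let T7 DNA polymerase, acting as an exonuclease, remove the complement. She can then rinse, take a new baseline at 80 pN in the same buffer, and add the protein as planned. The smaller contraction from that tether is the one to put in the thesis.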